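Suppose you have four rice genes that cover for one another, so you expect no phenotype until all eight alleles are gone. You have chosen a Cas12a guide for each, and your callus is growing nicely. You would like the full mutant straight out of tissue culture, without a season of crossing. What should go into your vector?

Put a hammerhead ribozyme before every crRNA and an HDV ribozyme after it, and drive those units from their own strong Pol II promoter, separate from the nuclease's. You need both features to approach complete biallelic editing. Yes, Cas12a processes arrays itself. But a compact array with only terminal ribozymes can leave most plants incomplete, even with a dedicated promoter. We don't know why, and labs report mixed results, so check in your system: use identical spacers, raise at least 30 lines per design, and count those biallelic everywhere.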